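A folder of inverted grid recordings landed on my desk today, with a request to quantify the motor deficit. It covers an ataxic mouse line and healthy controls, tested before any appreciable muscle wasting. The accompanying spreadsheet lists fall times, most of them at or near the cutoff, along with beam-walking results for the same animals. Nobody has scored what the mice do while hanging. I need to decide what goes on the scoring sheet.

My default would be to call every hindlimb detachment a grip failure, but that could make the controls look impaired. Healthy mice roam the grid and sometimes hang from their forelimbs. Ataxic mice with adequate strength keep their hindpaws fastened and pause, probably because they cannot spare the support. Both strategies can last until the cutoff.

So I will have the files coded and work in this order.

First, I will count a hindlimb release whenever the hindpaws leave while the forepaws stay attached. More will provisionally mean better function, and these events must never enter an error total. Obvious missed grasps and grip loss leading directly to a fall get their own tally.

Second, I will count episodes of hanging still and sum their duration, with higher values meaning worse function. Pauses can average under 3 s, so demanding that length would throw many away. I will try about 1 s on coded pilot clips, then fix the threshold.

Third, forelimb releases get a separate column, with no assumed direction.

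Fourth, I will report latency and the number reaching the cutoff, remembering that a tie near the ceiling does not show normality. Raw counts will do if hang times are similar. Otherwise I will divide counts and immobile time by each animal's hanging time.

Finally, I will run Spearman correlations against beam missteps and crossing time within each genotype, since pooling could produce an association from the group difference alone. I expect releases to accompany better crossings and immobility to accompany worse ones. If releases go with poor crossings or early falls, I must reconsider them as failures.

The support for this reading is narrow, and I cannot claim that releases are voluntary. Nor will these scores distinguish ataxia from fatigue or reduced exploration. Should the line later become markedly weak, dangling may mean impairment and latency may serve better.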